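Turning up a treatment can turn down its yield. In fly larvae, heat can activate an engineered gene that starts DNA replication across salivary gland nuclei. They start together more closely after 35 °C than after 37 °C, probably because recovery from the hotter pulse is uneven.

Likewise, joining acetoacetate-bearing polymers with excess 1,3-diaminopropane lowers their softening temperature. Linkers attached at one end probably close into rings, using up sites without connecting chains. The chemistry differs from the fly's, but both outputs peak at moderate drive.

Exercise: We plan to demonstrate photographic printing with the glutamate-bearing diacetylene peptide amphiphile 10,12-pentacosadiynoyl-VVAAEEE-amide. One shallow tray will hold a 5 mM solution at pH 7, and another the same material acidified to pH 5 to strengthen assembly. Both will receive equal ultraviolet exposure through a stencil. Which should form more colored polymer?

Solution: Acid takes the place of extra heat or linker, so the tempting answer, pH 5, may lie past the peak. The parallels cannot locate that peak, but for this amphiphile it is known that pH 7 gives substantially more polymer. Choosing the acidic tray would waste color.

Suppressing charge reduces the reaction, probably because the monomers need a particular orientation as well as close association. Start at pH 7 without added salt, although the sample flows freely. Test values on both sides, and select by absorbance integrated over 400–700 nm after irradiation.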